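A few nanolitres of manganese injected into mouse cortex can brighten the distant brainstem on MRI within six hours. By the next day that signal is fading, probably because the injection site has emptied and removal outruns delivery. A next-day scan understates the connection.

What I take from this reading is that wherever tracer can leave as well as arrive, waiting longer may give me less.

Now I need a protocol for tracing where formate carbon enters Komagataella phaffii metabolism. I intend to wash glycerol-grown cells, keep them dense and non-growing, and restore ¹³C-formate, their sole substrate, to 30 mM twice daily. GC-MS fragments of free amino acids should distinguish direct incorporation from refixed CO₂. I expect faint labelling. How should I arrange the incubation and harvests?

My amino acid pools have an exit too. They correspond to the brainstem, assimilation to delivery, and turnover to removal. Unlike the injection, my source gets renewed, but consumption slows anyway. The cells probably starve, letting unlabelled carbon from their biomass dilute the pools. After three days, a faintly labelled fragment might look blank, and I would dismiss a real route.

The analogy can't give me times. For this yeast, the limited evidence is that enrichment falls by 72 hours despite refeeding, except in methionine, and that about 24 hours works better. That will be my main harvest, with a 2-hour sample to show entry points and unlabelled controls for both. I will assay residual formate at every feed and bring the harvest forward if consumption slumps. Then I will look first at serine and methionine fragments lacking the carboxyl carbon, where label supports direct incorporation.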